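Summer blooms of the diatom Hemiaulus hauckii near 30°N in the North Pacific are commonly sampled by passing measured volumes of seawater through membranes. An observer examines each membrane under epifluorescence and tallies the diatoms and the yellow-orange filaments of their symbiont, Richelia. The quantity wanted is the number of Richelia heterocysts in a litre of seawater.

The tally equals true abundance times the fraction recognised. Here that fraction can approach zero, because Richelia can fluoresce red like host chloroplasts and be obscured by the membrane, even when almost every host carries it. Hosts remain countable, so write:

Heterocysts per litre = hosts per litre × heterocysts per host.

Take the first factor from the membranes. For the second, gently crush live, locally netted hosts on glass, find trichomes with terminal heterocysts, whether red or orange, and divide total heterocysts by hosts scored. This assumes that netted hosts represent the depths sampled.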